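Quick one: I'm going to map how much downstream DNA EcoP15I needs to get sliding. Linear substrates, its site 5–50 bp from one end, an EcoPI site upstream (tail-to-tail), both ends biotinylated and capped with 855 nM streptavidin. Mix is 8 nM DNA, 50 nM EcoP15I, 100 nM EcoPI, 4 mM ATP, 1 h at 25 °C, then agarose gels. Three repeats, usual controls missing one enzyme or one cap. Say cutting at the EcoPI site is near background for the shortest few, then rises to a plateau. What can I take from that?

With the sites tail-to-tail, EcoP15I faces the nearby end, and cutting at the EcoPI site reports that it has left its own site, slid back along the DNA and met EcoPI. The caps keep it from falling off on the way.

I did wonder whether its motor could knock streptavidin off the shortest ends, since escape would look like failure to start. Some processive helicases can do that, but they keep pushing, burning ATP as they go. EcoP15I uses a brief burst of hydrolysis to switch state and then diffuses, so it is poorly suited to breaking a biotin–streptavidin bond. You also have roughly a fiftyfold excess of streptavidin over DNA ends, so a bare end should be recapped within seconds. With excess enzyme and an hour of repeated attempts, the cap would have to come off nearly every time to hold cutting at background. That is implausible, and your missing-cap controls will show how much retention the caps provide.

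So, assuming the single-enzyme controls stay at background, you can read the curve as a downstream length requirement. The shortest substrates leave too little accessible DNA for EcoP15I to engage and start sliding. The minimum lies between the longest inactive length and the first clearly active one, and the start of the plateau marks enough DNA for full cutting in an hour. Report those lengths as base pairs between the site and a streptavidin-capped end.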